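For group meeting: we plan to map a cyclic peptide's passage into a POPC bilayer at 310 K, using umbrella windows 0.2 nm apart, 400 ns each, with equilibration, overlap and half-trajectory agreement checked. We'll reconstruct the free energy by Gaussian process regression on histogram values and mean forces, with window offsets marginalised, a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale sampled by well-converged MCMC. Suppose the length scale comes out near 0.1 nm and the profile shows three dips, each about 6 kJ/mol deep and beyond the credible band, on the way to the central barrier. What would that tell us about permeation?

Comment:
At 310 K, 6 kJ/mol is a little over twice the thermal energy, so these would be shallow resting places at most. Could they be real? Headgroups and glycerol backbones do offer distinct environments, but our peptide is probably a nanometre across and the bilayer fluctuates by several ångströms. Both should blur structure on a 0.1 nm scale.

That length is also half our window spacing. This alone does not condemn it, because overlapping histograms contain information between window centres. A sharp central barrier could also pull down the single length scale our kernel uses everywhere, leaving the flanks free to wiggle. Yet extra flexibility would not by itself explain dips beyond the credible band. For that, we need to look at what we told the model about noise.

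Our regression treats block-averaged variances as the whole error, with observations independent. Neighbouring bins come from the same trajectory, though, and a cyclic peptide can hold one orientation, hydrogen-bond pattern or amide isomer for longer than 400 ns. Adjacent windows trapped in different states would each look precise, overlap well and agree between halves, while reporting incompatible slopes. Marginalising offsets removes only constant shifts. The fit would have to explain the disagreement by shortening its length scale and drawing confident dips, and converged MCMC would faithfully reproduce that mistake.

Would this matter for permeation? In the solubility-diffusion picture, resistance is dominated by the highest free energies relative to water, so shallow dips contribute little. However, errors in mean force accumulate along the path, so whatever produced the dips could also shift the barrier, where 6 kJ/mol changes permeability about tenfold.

Before spending more simulation time, we should ask whether any measure of sampling scatter is the right noise for this model. It has to cover everything the smooth curve cannot explain, including the misfit of a single length scale to both barrier and flanks. Even perfectly equilibrated windows could therefore drive the scale down and produce confident wiggles.

Our next step is to let the MCMC infer two noise variances, one for histogram values and one for mean forces, together with the kernel parameters, using priors that extend well above the block estimates. We'll compare that profile with WHAM on the same trajectories. We can't tell beforehand whether the dips will vanish, but until they survive this they say nothing reliable about intermediates, and the barrier height stays provisional.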